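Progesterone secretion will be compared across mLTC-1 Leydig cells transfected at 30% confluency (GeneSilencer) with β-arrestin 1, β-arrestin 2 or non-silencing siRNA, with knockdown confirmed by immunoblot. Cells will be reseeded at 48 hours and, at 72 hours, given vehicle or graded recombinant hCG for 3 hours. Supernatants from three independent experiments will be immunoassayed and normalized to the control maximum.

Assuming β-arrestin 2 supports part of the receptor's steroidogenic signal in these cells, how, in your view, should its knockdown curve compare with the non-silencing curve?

The measured progesterone begins as cholesterol, which StAR delivers into mitochondria after receptor activation. Side-chain cleavage gives pregnenolone, and 3β-hydroxysteroid dehydrogenase converts that to progesterone. Losing a β-arrestin 2 contribution to the signal should reduce flow into this pathway, while leaving substantial Gs-driven production.

Output could also fall because transfection leaves fewer or less healthy cells. To mimic the expected result, however, that damage would have to be appreciably greater with the targeting siRNA. The non-silencing cells receive the same reagent and handling, and reseeding equal viable numbers removes most earlier differences in growth or survival. A sequence-specific side effect remains possible, but nothing here suggests one large enough to dominate. Similar output from 22R-hydroxycholesterol would confirm intact downstream capacity.

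Once made, progesterone can stay in membranes, be converted to androgens or other metabolites, or diffuse into the medium. Only the last fraction is sampled. These losses would mislead if knockdown substantially changed their share, but progesterone is a major secreted product of mLTC-1 cells, leaves without needing vesicular release, and is collected after only three hours. The retained and converted fractions should therefore be similar across groups. Finally, dividing every value by the control maximum preserves differences in height, which scaling each curve to its own maximum would erase.

The β-arrestin 2 knockdown curve should therefore still rise with hCG but lie below the non-silencing curve, most clearly at middle and high doses, with a plateau under 100%. Vehicle values should be similar, and the midpoint may change little or move modestly rightward. The size of the drop depends on knockdown depth and on how much of the signal requires β-arrestin 2, so a partial reduction is the expected result.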